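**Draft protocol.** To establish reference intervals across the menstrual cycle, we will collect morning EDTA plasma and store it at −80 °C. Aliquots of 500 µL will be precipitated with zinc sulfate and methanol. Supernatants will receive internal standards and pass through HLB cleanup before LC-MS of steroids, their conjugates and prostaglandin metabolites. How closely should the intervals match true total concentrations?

**Comments.** The intervals are meant to describe whole samples, yet only one fraction reaches the instrument. A separation that sorts material by what it is attached to can remove the target while leaving a healthy-looking specimen. Cultured mouse intestine sheds its villi, for example, and the remaining tissue can give plenty of RNA although the gene response went out with the medium.

Here the discard is precipitated protein, which probably takes bound analytes along. Standards added afterwards cannot register that loss. Expect intervals that tend to sit too low, so that normal patients measured by a better method could appear high.

A short proteinase K digestion before precipitation improves recovery. Phosphoric acid, the tempting alternative, can worsen it. Please revise as follows.

1. Mix the standards into the plasma first.
2. Add 10 µL each of 20 mg/mL proteinase K and 0.25 M CaCl2, and shake for 15 minutes at 37 °C.
3. Add 250 µL of 0.1 M ZnSO4 and 500 µL of cold methanol. Shake, then spin at 3,200 × g, each for 10 minutes at 4 °C.
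4. Dilute 750 µL of supernatant with 450 µL of water, giving 25% methanol, and load onto conditioned HLB.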